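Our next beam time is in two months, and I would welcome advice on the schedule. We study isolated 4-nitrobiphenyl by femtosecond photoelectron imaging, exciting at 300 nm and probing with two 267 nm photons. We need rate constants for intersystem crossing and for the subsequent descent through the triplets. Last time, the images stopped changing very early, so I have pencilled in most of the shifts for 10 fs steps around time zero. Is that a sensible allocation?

Each band in those images arises mainly when the probe ejects the excited electron, leaving a cation with the hole the neutral already had. If that hole lies deep, the cation state may be inaccessible. A populated triplet then contributes almost nothing, and 10 fs steps will not reveal it.

Before assigning shifts, obtain configurations for all the states, particularly triplets unmatched by a low-lying singlet. Find the cation sharing each hole and calculate eKE ≈ 9.3 eV − [E(cation) − E(excited state)], using the excited state's geometry throughout.

Meanwhile, measure transient absorption in heptane with your 300 nm pump, at the magic angle and with chirp and solvent corrections. Look for a matched picosecond decay and rise, and try another solvent in case it reflects cooling. Use those times only to guide your gas-phase delay grid.

If any eKE is near zero or negative, prioritize extreme-ultraviolet probing at high binding energies, with good picosecond coverage. That tests what is so far only a possible explanation. If all are comfortably positive, keep your fine scan and check for overlapping bands.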